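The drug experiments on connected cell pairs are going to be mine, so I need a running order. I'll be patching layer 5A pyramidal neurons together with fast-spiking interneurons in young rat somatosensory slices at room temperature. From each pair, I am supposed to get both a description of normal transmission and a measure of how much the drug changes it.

I can't use one baseline for both jobs. At this connection, the recorded pyramidal cell gradually releases more, so responses almost double within 20–30 minutes unaided, while the second of two responses shrinks relative to the first. Early dosing could hide inhibition, and late description could miss facilitation.

I'll watch about five untreated pairs for 50 minutes from presynaptic break-in. Given growth, I'll describe transmission from minutes 0–10, stimulate through minute 30, and dose after 50–100 flat sweeps. My controls will get the same clock and stimulation.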